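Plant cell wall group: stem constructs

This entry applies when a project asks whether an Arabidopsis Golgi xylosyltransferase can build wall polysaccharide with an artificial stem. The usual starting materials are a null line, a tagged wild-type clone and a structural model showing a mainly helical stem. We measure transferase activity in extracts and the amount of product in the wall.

1. Put three glycine-serine linkers in the first order: a minimal one, one at 50–60% of the stem's residue count, and one at the full count. For a 56-residue stem, use about 4, 30 and 56. Helices cover less distance per residue than extended chains, so the full count can overshoot and lose activity that the middle size keeps.

2. Introduce each into the null line, alongside wild type. Record wall product and activity divided by enzyme abundance, counting fragments likely to hold the entire catalytic domain, since they may contribute activity.

3. Image against Golgi and endoplasmic reticulum markers, because an unsuitable length may hinder folding or export.

4. Draw the conclusion from the most active construct. Complete rescue by any linker makes the native sequence dispensable for activity as tested, however badly the others do.

5. If none rescues, bracket the best with further sizes. The suggested percentage rests on little evidence and may not transfer to plants.

6. Check turnover, assembly and rescue at native expression separately, as good activity from an overexpressed construct guarantees none of them.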